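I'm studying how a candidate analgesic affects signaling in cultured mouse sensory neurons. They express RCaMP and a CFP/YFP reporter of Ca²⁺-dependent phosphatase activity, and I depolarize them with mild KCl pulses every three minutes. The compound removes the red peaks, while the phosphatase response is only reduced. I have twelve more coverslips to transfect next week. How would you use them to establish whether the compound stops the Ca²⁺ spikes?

I would put YC-Nano50 plus RCaMP on six coverslips and repeat your current pairing on the rest. The new group must lack the phosphatase reporter, whose emission overlaps YC-Nano50's.

More RCaMP recordings alone cannot settle this. An early RCaMP needs about twenty times more Ca²⁺ than YC-Nano50 to reach half occupancy, and your surviving phosphatase response suggests that small rises remain. MIN6 cells can likewise keep spiking under H89 while RCaMP shows nothing, though that limited evidence may not carry over to neurons.

Treat half of each group, starting before stimulation and maintaining the compound through every rinse. Use one KCl schedule and include buffer-only changes. After background subtraction, express yellow/cyan and red signals relative to baseline, and check that both register every untreated pulse.

Judge spikes by YC-Nano50 rises that follow the pulses, reverse, and exceed the buffer changes. If they survive, report persistence in parallel neurons, leaving amplitude open because the sensor saturates and buffers Ca²⁺. If they vanish, confirm that it was unsaturated at rest before concluding that none were detectable.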